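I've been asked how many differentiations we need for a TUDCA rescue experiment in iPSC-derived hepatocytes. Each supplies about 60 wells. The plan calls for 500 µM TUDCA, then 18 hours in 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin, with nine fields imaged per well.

Replication depends on effect size, and I notice we'd be seeking a decrease under very strong induction. Whatever signal arises independently of the targeted stress will stay, however well the treatment works.

Here thapsigargin accounts for only around two fifths of the lipid. That alone wouldn't abolish rescue, but at this load TUDCA is known to do essentially nothing, perhaps because the total stress exceeds its capacity. More differentiations would just make me more confident in a misleading negative.

Since 200 µM palmitate can mask rescue that appears at 0–50 µM, my first batch goes to a pilot. I'll cross 0, 50, 100 and 200 µM with thapsigargin and TUDCA, each present or absent, holding oleate constant. Carrier and the two single-drug controls bring that to 57 wells in triplicate. I'll find the lowest load where thapsigargin clearly exceeds its fatty-acid-only control, then size the independent repeats from the rescue and scatter there.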